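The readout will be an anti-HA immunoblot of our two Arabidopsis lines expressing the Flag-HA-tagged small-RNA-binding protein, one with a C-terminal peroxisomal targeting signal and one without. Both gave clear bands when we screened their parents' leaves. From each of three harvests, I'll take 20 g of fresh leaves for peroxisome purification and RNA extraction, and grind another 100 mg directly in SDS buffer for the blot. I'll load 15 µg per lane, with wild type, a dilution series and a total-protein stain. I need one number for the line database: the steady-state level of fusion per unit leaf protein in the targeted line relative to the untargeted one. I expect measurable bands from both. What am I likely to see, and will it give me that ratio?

Your ratio depends on a molecule of fusion giving the same signal whether it sat in a peroxisome or elsewhere, so extraction is the first thing to consider. Purified peroxisomes would be a poor basis for comparison, since they would enrich one fusion and lose most of the other. But your blot sample bypasses that purification. Grinding directly in SDS dissolves the organelle membranes and quickly denatures proteases, so both proteins should be recovered comparably, and any bound RNA will be released.

Could targeting remove or hide the tag? A C-terminal peroxisomal signal is not normally cleaved on import, unlike the N-terminal type, and denaturation exposes HA regardless of where the protein folded. The clear bands in both parents also show that the tag is detectable on each construct. If the fusion is degraded faster in one compartment, that is part of the steady-state difference you want to record.

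The signal adds very little mass, so the two proteins should run almost together, transfer alike and share any interference from abundant leaf proteins. Wild type will identify cross-reacting bands, the dilution series will let you compare unequal signals within the usable range, and the total-protein stain supplies the denominator you asked for.

That leaves the plants themselves. Expression can shift between generations through silencing or segregation, so the parents' bands don't guarantee the same intensities. However, you are measuring the current plants over three harvests, and a lower level would be a real result for that material. Insertion site and copy number may contribute too, which would matter if you were attributing the difference to targeting, but they properly belong in a database comparison of these two lines. As for sample size, 100 mg of leaf should yield on the order of a milligram of protein, ample for your lanes and dilutions.

I would expect a band near the predicted size in each line, absent from wild type, though their relative strength can't be predicted. The design should give you your ratio, so go ahead as planned. Calculate the normalized targeted-to-untargeted value for each harvest, and enter the geometric mean with its spread.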